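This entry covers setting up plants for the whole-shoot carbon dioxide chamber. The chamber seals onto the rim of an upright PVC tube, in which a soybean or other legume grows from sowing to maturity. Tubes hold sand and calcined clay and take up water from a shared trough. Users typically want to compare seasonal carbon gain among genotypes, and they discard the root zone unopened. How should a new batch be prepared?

1. Fit polyethylene tubing inside every tube before filling, although the roots will be discarded. Soybean wick-watered in sand and calcined clay grows stunted and shallow-rooted in bare PVC, but stays healthy and sets seed with a sleeve. The chamber will faithfully record a stunted plant's carbon gain without telling you that anything is wrong. A tube 10 cm wide and 50 cm tall is workable.

2. Leave the sleeve open at the bottom, because water must wick up from the trough. Trim the top clear of the chamber gasket so that the seal holds.

3. Fill with 60% granitic sand and 40% Safe-T-Sorb by volume. This mix supports healthy soybeans in lined columns.

4. Grow plants to maturity in any replacement clay before using it for a batch. Watching the surface become damp is not a sufficient check. Sand with Turface wicks well, yet soybeans grown this way in it develop brown, dead leaf spots and often die early.

5. Use sleeves for other legumes and new pipe stocks too. The soybean response will not necessarily carry over, but assuming that bare tubes are harmless puts a whole season at risk, controls included.

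6. Before omitting sleeves, grow about five lined and five unlined tubes with the intended pipe, mix and crop. Randomize their positions and supply the same fertilizer and ample water, so that lining is the only systematic difference. Compare shoot mass, rooting depth and leaf health at maturity. Both groups must clearly thrive equally, since two equally sickly groups give no reassurance.

7. Report carbon gain as that of plants in lined tubes, whose size the container may still limit. Unless the intended combination has passed step 6, prepare the whole batch with sleeves.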